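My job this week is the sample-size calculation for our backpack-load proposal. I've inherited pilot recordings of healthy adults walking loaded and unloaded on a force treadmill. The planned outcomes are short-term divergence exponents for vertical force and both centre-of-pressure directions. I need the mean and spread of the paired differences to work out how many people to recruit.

These outcomes arise as neighbouring gait states separate until their log distance saturates. That takes roughly 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral pressure position and longer for anteroposterior, which period doesn't predict. With one window, I could be powering for plateau in one outcome and a partial rise in another.

Before estimating variances, I'll extend every curve until level and fit from 10% to 90% of its gain above baseline, checking that this spans the fast rise. Better reliability is unproven, so I'll see whether nearby thresholds change the recruitment target.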